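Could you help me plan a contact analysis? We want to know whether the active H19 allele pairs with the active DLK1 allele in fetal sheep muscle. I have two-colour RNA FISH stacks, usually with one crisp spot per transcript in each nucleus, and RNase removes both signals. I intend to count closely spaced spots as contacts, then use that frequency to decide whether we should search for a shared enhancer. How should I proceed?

Hold off on the enhancer decision, because you currently have distances between RNAs. H19 RNA can form a single tidy focus away from both gene copies, which could create false contacts or hide real ones. This is known from fetal pig muscle, and sheep need their own check. RNase sensitivity shows only that the signal is RNA.

1. For each transcript, hybridize a biotinylated probe to undenatured, 3D-preserved cells and develop with tyramide.
2. Permeabilize again, denature, and add a differently coloured DNA probe for its locus.
3. Take confocal stacks. Where both alleles show, measure from each RNA centre to the nearest allele centre as √(Δx² + Δy² + Δz²), in micrometres.
4. Report the distribution and the fraction within a cutoff suited to your resolution, perhaps 1 µm.
5. If both transcripts consistently adjoin their loci, let them identify the active alleles, and score contacts between the DNA signals.

If H19 often lies far away, do not assign it to the nearest allele. Validate nascent IGF2 RNA instead. Provided imprinting is independently established in your tissue, it tags the paternal IGF2/H19 region, leaving the other as the presumed maternal, H19-expressing copy.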